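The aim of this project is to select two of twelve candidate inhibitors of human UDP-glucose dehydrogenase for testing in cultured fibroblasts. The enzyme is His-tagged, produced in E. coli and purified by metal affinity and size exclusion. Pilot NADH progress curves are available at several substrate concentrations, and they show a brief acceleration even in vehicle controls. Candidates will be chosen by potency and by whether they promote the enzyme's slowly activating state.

The conventional analysis normalizes each rate to vehicle, but here the vehicle control is probably already inhibited. UDP-4-keto-xylose from E. coli stays bound through size exclusion, inducing a lag and raising apparent Km. Both selection criteria would be confounded, so the pilot curves will be excluded.

New enzyme will be washed on the affinity resin with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, containing no glycerol, until nucleotide stops emerging at 260 nm. It will then be eluted and dialyzed.

Acceptance will require lag-free controls and near-zero occupancy. An imidazole-free aliquot at about 7 mg/mL will be scanned, boiled for one minute, cooled and clarified. From 1 cm readings, occupancy equals [supernatant A262/9,820] / [(original A280 − supernatant A280)/50,600]. Failing batches will receive a longer wash.

Rates will be taken after any compound-induced lag and before 10% substrate depletion. For competitive compounds, at least three saturation curves will be fitted globally to the Hill equation, with apparent Km = Km(1 + [I]/Ki) and separate Hill coefficients. UDP-xylose will serve as the positive control.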